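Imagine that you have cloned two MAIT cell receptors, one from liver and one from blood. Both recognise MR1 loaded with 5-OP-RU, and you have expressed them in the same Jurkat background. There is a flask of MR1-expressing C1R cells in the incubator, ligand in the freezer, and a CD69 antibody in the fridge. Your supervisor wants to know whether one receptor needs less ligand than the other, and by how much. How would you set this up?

Your most important decision is when to stop, and you should plan on about 4 hours. It is tempting to leave the plate until tomorrow. But think of two basins filling from different taps. Come back late enough and both are full, whichever tap ran faster. CD69 likewise accumulates towards a ceiling, so receptors about tenfold apart in sensitivity can look identical overnight at a dose that would have separated them earlier.

Begin by checking that your lines have comparable surface CD3 and comparable tetramer binding relative to CD3. Next, treat the C1R cells with 5-OP-RU across 0.0001 to 1 nM. Combine 50,000 of them with 100,000 Jurkat cells per well, in triplicate.

You need three controls: vehicle-treated C1R cells, Jurkat cells lacking a receptor, and each line on plate-bound anti-CD3. Stop everything at 4 hours, including the anti-CD3 wells, because a generally sluggish line can also catch up overnight. You may keep a second plate for 20 hours to see whether the lines converge.

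Now stain for viability, CD69, CD3 and CD20. Gate on live, CD20-negative events to remove the C1R cells, and plot both CD69 intensity and percentage positive against dose. Pick a response that both rising curves pass through. The weaker receptor's dose at that response, divided by the stronger receptor's dose, is your sensitivity gap. Credit it to the receptors only if the anti-CD3 responses agree. To locate the difference, you can swap variable domains, discarding chimeras with impaired binding or anti-CD3 responses.

The evidence for exactly 4 hours is thin. In a new system, try 2, 4, 6 and 20 hours, and choose a time when the stronger line is above background but still rising. If your lines tie, look earlier or measure CD3ζ phosphorylation before you call them equivalent.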